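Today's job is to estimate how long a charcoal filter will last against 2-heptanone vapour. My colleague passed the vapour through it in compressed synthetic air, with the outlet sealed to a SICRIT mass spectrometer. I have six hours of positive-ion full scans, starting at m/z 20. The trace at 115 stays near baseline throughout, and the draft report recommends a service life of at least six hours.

These ions form in nearly waterless gas, where m/z 29, probably N₂H⁺, can do the protonating. It releases over 300 kJ/mol, so the ketone could pass through the filter and leave almost no 115. An NO⁺ adduct would be no dependable substitute. I need the fragments that collisions would produce from MH⁺, so I'll extract 45 and 55 and check for 29. Because this behaviour may vary between instruments, I'll run ketone with the filter bypassed and calibrate those fragments in the same gas. Only then can I estimate service life.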